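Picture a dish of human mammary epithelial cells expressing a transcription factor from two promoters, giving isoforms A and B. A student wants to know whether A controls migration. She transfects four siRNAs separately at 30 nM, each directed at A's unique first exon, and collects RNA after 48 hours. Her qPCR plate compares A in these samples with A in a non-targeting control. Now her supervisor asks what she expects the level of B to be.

These numbers come from living cells that have had two days to respond, so sequence matching alone cannot predict them. B will often move too, despite its separate promoter. One siRNA may reproducibly lift it, another lower it, and another leave it alone. The cause is unsettled.

Her best prediction is a tilted balance, with B generally nearer control than A. To learn the direction and size, she must measure both isoforms for each siRNA in three independent transfections, convert to 2^(−ΔΔCt), and present A, B and A/B together.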